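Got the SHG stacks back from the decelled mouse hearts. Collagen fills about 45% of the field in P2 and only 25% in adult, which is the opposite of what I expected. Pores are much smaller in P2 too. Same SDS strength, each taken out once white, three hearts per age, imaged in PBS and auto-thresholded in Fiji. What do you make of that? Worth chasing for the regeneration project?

I'd suspect the P2 scaffolds have compacted. Neonatal matrix is sparse and lightly crosslinked, so it can collapse without cells, giving both higher collagen coverage and smaller pores. Auto-thresholding could add to this by counting background in dim P2 stacks, and whiteness doesn't guarantee equal decellularization.

First, reanalyze with one background-based threshold at matched depths, provided acquisition settings matched. Then image untreated P2 and adult ventricles, since SHG doesn't need decellularization. On the next batch, measure dimensions before and after SDS, because about 25% linear shrinkage could explain your whole difference. Check residual DNA and hydroxyproline per starting wet weight too.

It's worth chasing for regeneration only if the difference holds in native tissue. If it vanishes, try crosslinking fresh slices of both ages before SDS to hold their shape (5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes, then rinse). That's a pancreas and NaOH method, so check pores against native heart and confirm cell removal. Otherwise, try supporting P2 slices in agarose before gentler, static decellularization.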